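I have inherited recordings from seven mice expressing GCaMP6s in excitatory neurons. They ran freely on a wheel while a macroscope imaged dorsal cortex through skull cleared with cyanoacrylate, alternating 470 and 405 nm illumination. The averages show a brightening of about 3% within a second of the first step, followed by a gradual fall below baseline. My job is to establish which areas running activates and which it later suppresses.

Most people would regress out the 405 nm channel and call the remaining fast rise neural. I can't rely on that. Blood absorbs excitation and emission light, and through cleared skull even GFP can brighten quickly and then dim as running starts. Violet light is absorbed and penetrates differently, so it may miss this change.

Above all, I need GFP-only mice with the same expression pattern, skull preparation, optics, and wheel. I will process both groups identically, compute ΔF/F = (F − F0)/F0 against the resting baseline, and compare each area at similar speeds. If the correction works, the GFP traces will be flat both early and late. I will estimate GCaMP minus GFP, bootstrapping mice and then onsets, and claim only clear differences, since unequal brightness makes the subtraction approximate.

A glass window should largely remove the fast artifact but leave the slow decline, so suppression would still need the control. The evidence for all this comes from one laboratory, and my GFP mice will show how far it applies here.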